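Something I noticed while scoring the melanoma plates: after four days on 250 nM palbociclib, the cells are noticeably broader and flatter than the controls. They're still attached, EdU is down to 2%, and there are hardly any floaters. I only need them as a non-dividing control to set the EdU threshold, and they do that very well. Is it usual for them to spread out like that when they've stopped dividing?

Yes, that's entirely usual with palbociclib. It holds cells in G1 without stopping them making protein and gaining mass, so they keep growing and spread out, often very noticeably by four days. With 2% EdU, good attachment and hardly any floaters, you have a well-arrested culture that suits your purpose.

The flattened shape resembles senescence, but it doesn't by itself mean the arrest is permanent, and you don't need to settle that to set an EdU threshold.

Put the cutoff just above the main negative population, leaving the few bright cells on the positive side, since they are probably real S-phase cells. Enlarged cells can have a little more background signal, so if you're imaging, use mean nuclear intensity rather than integrated intensity. The same cutoff should fall in the gap between negative and positive cells in your untreated wells. If it does, carry on with the same dose and timing.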